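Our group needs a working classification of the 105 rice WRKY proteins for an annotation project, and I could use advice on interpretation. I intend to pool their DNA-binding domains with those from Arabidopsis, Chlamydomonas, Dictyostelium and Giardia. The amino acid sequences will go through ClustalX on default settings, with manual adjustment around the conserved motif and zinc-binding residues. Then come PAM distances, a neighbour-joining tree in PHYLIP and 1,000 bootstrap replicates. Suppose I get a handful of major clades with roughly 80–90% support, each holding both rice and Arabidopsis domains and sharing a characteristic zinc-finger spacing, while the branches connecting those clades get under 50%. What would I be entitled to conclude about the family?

I'll follow the sequences through to the tree. First each protein is cut down to about 60 residues, leaving everything outside the domain behind. Proteins with two WRKY domains contribute two tips, which may land in different clades. That is manageable as long as I label the N- and C-terminal domains and map them back to their proteins.

Next comes alignment. Adjusting around the zinc ligands means that spacing is not wholly independent confirmation. Still, the distances come from residue substitutions, with gaps contributing little or nothing, so hand alignment of a few shared anchors is unlikely to create whole clades.

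Then the alignment becomes PAM distances and a neighbour-joining tree. Could those choices produce the groups? Nucleotides would add largely saturated synonymous sites and rice's GC bias, so amino acids suit this depth. Another algorithm could rearrange short branches or move the long Giardia and Dictyostelium ones, and bootstrapping would not expose a systematic bias. But to overturn the classification, it would have to break up clusters with 80–90% support, members from both plants and consistent zinc-finger structure. I think that is unlikely. The method-sensitive branches are mostly those already below 50%.

So I would be entitled to use the major clades as a working classification of the rice domains, and to assign proteins using those clades together with domain number. Since each includes rice and Arabidopsis, the likeliest reading is that these lineages existed before monocots and eudicots diverged. I would collapse the weak connecting branches and make no claim about which group is ancestral, which are sisters, or the order in which they arose. I would leave stray or partial domains unassigned, and would not treat clade membership as proof of one-to-one orthology or shared function.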